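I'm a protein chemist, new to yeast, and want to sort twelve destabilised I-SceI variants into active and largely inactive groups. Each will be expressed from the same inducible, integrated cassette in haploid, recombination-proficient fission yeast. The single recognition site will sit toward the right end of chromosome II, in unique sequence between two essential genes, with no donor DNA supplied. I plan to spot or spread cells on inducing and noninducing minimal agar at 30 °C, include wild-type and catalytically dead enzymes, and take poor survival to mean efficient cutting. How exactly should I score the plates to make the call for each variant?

For survival to report activity, cutting must usually prevent a cell from founding a colony. Fission yeast spends much of its cycle in G2 and can repair a break from the sister chromatid, but that restores the recognition site. An efficient enzyme will cut again, or cut both sisters, whereas a feeble one may be tolerated. This compresses the weak end of the scale, which is acceptable for separating active from largely inactive variants.

Other escape routes look limited. Unique flanking sequence offers little opportunity for annealing between repeats, and essential genes on both sides make large deletions or loss of the chromosome end lethal. Imprecise end joining can destroy the site, but should rescue only a minority. Toxicity unrelated to cleavage is largely covered by the dead enzyme. Induction may be slow, particularly with a thiamine-repressed promoter, so doomed cells can divide several times, making dense spots misleading and colony counts preferable.

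Grow three independent cultures per strain without induction, wash them, and spread matched dilutions on both media, aiming for 100 to 300 colonies, with additional inducing plates at ten and a hundred times that input. Count on one fixed day, around day five, when the dead control has formed full colonies, and exclude pinpoint microcolonies. Divide the dilution-corrected inducing count by the noninducing count, then divide by the same ratio for the dead enzyme.

As working thresholds, call a variant active at a normalised survival of 0.1 or below, and largely inactive at 0.5 or above with normal colony size. Intermediate values, or uniformly small colonies, suggest partial activity. Wild type should fall clearly below 0.1, and the dead enzyme should grow similarly on both media.

With those controls behaving, the plan is very likely to give a sound classification of activity in cells at 30 °C, and it can go ahead as designed.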